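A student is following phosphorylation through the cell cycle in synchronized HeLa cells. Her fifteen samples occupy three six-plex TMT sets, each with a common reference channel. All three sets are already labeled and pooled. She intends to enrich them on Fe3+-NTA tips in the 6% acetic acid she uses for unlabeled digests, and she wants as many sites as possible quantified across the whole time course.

**1. What threatens her coverage?**

Although TMT does not modify phosphates, tagged phosphopeptides tend to run through the tip under conditions that retain untagged ones. Weak sites may then vanish from one set or another. TiO2 suffers from this too, so switching to it is no sure remedy.

**2. What should she change?**

She should equilibrate each tip and dissolve each desalted set in aqueous 0.5% acetic acid, at about pH 3, without acetonitrile. Stringency comes after binding, with a wash of 1% trifluoroacetic acid in 80% acetonitrile. She then rinses with loading buffer, elutes with 200 mM ammonium dihydrogen phosphate and desalts.

**3. Can the reference channel reveal how much was lost?**

It cannot, because it is lost along with the samples. Yield has no established universal value, so she should try both buffers on a labeled aliquot, then dry, desalt and mildly re-enrich the unbound material and washes. A peptide's first-eluate area divided by its total across both eluates estimates recovery, generously, since molecules that never bind go uncounted.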